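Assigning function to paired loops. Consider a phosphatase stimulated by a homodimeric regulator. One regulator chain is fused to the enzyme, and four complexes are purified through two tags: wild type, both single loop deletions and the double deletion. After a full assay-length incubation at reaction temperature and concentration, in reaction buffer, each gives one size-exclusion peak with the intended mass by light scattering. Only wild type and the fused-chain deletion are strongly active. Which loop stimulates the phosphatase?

A deletion's rate can be assigned to a particular subunit when the complex in the cuvette has its intended composition. This sometimes fails because a loop that binds the enzyme also holds the assembly together. Its removal releases the unfused chain, and the resulting wild-type homodimers may supply the missing activity.

In this case, all four complexes retain the correct mass after incubation under reaction conditions. Reassortment into homodimers would have produced free regulator or larger assemblies, and neither is present. The rates can be compared in the usual way.

1. Take the initial slope from the linear portion of each progress curve, using the same substrate concentration throughout.
2. Subtract the slope of a blank without enzyme, and divide by the concentration of complex. Each complex contains one phosphatase, so this gives a rate per enzyme.
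3. Subtract the double-deletion rate from the wild-type rate. This difference is the activity that depends on the loops, and it should be well above the measurement noise.
4. For each single deletion, calculate R = (mutant − double deletion)/(wild type − double deletion). A value near one means that the remaining loop is sufficient. A value near zero means that it provides little stimulation alone.
5. Repeat the calculation for independent preparations, and report the mean and its uncertainty alongside the underlying rates.
6. Read the two single deletions together. Here, removing the fused chain's loop preserves strong activity, whereas removing the unfused chain's loop does not.

The unfused chain therefore supplies the principal stimulatory loop. If R for the fused-chain deletion is close to one, that chain's loop is dispensable for this reaction under these conditions. No additional purification or rescue experiment is needed to support the conclusion.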